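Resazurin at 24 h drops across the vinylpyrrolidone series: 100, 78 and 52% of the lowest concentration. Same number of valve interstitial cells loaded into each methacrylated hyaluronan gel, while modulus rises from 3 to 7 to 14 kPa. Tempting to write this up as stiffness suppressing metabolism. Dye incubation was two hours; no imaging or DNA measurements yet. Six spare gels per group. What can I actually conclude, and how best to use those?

You can conclude that resazurin reduction per gel falls as vinylpyrrolidone increases, but you can't yet attribute that to stiffness or to metabolism per cell. My first bet is fewer surviving cells, since monomer exposure and polymerisation conditions change along with modulus. Slower dye transport through tighter gels comes next, followed by a real metabolic change.

I'd split each group's six gels as follows, assuming they contain cells. If they are now older than 24 hours, repeat resazurin first so that the measurements match.

- Use four for paired resazurin and DNA. Read the medium at two and four hours, wash, digest with hyaluronidase followed by proteinase K, and run PicoGreen. Confirm that the stiffest gels dissolve completely and put standards in blank gel digest, since poor recovery would mimic cell loss.
- Use two for live/dead imaging. Halve them before staining so that you can compare centre and edge without a penetration artefact.

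Also cast cell-free gels, incubate them with resorufin, and compare uptake and washout. That checks for product retention without using your spares.

If DNA falls in step with resazurin, cell number explains the result. If DNA is level but more cells stain dead, it is still toxicity, because trapped dead cells retain DNA. Death mainly in the centre, or slower resorufin washout, points towards transport. Only a lower signal per DNA with similar viability and dye recovery supports reduced activity per cell.

Even that would be a formulation effect. To test stiffness, vary modulus another way, such as degree of methacrylation at fixed vinylpyrrolidone, and see whether the results fall on the same curve across three independent preparations. For now, you could write: "Resazurin reduction per construct at 24 h decreased with increasing vinylpyrrolidone content, which also increased modulus."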